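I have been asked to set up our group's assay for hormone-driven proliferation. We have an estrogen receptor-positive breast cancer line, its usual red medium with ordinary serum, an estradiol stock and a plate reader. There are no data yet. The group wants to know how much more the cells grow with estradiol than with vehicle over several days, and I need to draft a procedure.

Most people would add hormone to the seeding medium and come back days later. If I did that and saw nothing, I might blame background estrogen, yet 10% serum supplies only around 7 pM estradiol and phenol red matters little. The likelier trouble is that the cells condition their medium with factors that drive growth and mute the hormone's effect.

My procedure must therefore take the old medium away. Dosing again, dosing higher and topping up all fail to do that. I will plate about 10,000 cells/mL, let them attach overnight, and swap all the liquid for warm medium made up with 1 nM estradiol or the same amount of solvent. Every well gets that full swap each day until I read it.

The supporting evidence covers few lines, so I will first compare swapped and untouched wells at two densities and two times. I will divide each blank-subtracted treated signal by its own blank-subtracted vehicle signal, verify by counting, and keep the conditions in which the response lasts and the cells stay subconfluent.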